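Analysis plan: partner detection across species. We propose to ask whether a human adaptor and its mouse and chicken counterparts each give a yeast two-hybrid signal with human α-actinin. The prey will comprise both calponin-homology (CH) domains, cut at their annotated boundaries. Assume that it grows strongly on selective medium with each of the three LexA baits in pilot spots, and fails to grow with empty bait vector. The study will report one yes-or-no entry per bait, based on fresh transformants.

Two-hybrid growth arises when bait and prey bring an activation domain to a reporter promoter. It therefore depends on the whole fragment used, including anything that interferes with the signal. A prey cut neatly between domains can retain such an element. With paralemmin-1 as bait, βII-spectrin lacking CH1 signals weakly, and it becomes strong when the first CH2 helix is also removed. A prey starting after that helix is worth including when a CH-domain region is being mapped or might be dismissed for poor growth.

Here the complete domains already give a strong, specific signal with every bait, and only detection is required. A stronger signal could not change any entry, so we will use the existing prey as follows.

1. We will transform the reporter strain with the prey and each bait, and pick several independent colonies per combination so that no call rests on one transformant.

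2. We will pair the prey with empty bait vector, and each bait with empty prey vector, to reveal growth that does not require both partners. A known interacting pair will show that the selection works.

3. We will adjust cultures to equal density and spot them on medium selecting only for the plasmids, and on the pilot's reporter-selective medium. All plates will be incubated together and photographed on the same day.

4. We will repeat any set in which the positive control fails or the yeast do not grow on the plasmid-selection plate, since such a set cannot be scored.

5. We will call an interaction detected when independent transformants grow under reporter selection and both corresponding empty-vector controls do not.

Each bait meeting that rule will be entered as positive in yeast with the intact α-actinin CH region, and we will complete the table without making further truncations.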